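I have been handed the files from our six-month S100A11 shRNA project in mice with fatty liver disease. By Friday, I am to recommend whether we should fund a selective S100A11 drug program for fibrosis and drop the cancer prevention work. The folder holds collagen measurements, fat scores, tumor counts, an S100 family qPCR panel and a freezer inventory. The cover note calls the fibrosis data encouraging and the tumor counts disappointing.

My usual move would be to accept the qPCR panel and rank indications by effect size, but that assumes only one protein fell. Months of S100A11 knockdown can lower liver S100A10 protein without lowering its mRNA, and a quick culture test would not reveal it.

That could mislead me twice. S100A10 loss lessens fibrosis, so a drug that spares it might underperform our shRNA. It also encourages tumors in fatty liver, so we might abandon real protection.

First, then, I need both proteins blotted with paralog-specific antibodies in our frozen treated and control livers. I will normalize to loading, divide by the control mean and compare with mRNA from the same mice.

If S100A10 is low, I will request an S100A10-only knockdown at matched depletion. Labs disagree on whether its loss improves or worsens steatosis, so we must find the direction in our model. I cannot just subtract that group's effect. Attribution needs S100A10 restored during S100A11 knockdown, plus a second shRNA.

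The evidence is slim, and our mice may differ. Until we have checked, I will recommend keeping both indications open.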